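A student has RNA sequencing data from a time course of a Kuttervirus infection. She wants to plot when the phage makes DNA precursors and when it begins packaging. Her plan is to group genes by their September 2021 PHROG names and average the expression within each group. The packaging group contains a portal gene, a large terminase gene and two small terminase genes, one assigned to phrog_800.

Each curve depends on its group's members, so consider how a gene joins a group. A search links the protein to a family, and the family supplies a name. The E-value tests only the first link. A wrong name therefore passes to every member with undiminished confidence.

Testing the second link requires evidence that does not come from the name. A phage normally needs one small terminase, so two warrant investigation. Related functions tend to cluster, so read the neighbors of both. Folds are conserved, so compare the profiles with pdb70, accepting probability above 80% and E-value below 1e-3 with coverage of most of the protein.

In Kuttervirus, phrog_800 is remote from the adjacent terminase pair, precedes thymidylate synthase and other nucleotide genes, and matches deoxynucleoside kinases. Once she confirms this in her genome, she should move it to the precursor group as a putative deoxynucleoside kinase and document the change. Otherwise, any early expression from it could make packaging appear to start too soon. Its activity and timing remain computational inferences.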